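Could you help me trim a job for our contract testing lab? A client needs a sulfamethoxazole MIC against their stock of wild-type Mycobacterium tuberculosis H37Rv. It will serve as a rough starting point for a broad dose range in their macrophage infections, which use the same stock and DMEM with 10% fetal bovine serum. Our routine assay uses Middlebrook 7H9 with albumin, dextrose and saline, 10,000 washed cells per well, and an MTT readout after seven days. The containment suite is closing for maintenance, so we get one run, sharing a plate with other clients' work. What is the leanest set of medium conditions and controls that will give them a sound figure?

The main possible expense is a second medium, since sulfonamide activity depends on what the bacteria can scavenge. DMEM supplies folic acid and methionine, and serum can add thymidine. However, M. tuberculosis makes its own folate and lacks the usual thymidine salvage route, so wholesale rescue is unlikely. Methionine or traces of para-aminobenzoate could shift potency, but the client's broad dose range is there to absorb such shifts.

Would a DMEM arm still give a better starting point? Growth in it may be weak over seven days, your readout is established in 7H9, and cell-free DMEM does not reproduce the inside of a macrophage. Serum binding is also a poor reason to add it, because sulfamethoxazole is only moderately bound and your broth already contains albumin.

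Within the routine assay, a heavy inoculum or carried-over para-aminobenzoate could inflate the MIC. Using 10,000 washed cells already addresses both. Sulfonamides allow some growth while folate pools run down, but seven days and a defined inhibition threshold should keep that trailing manageable. Sulfamethoxazole is colourless and not expected to reduce MTT, so it needs no separate interference series.

With only one run, the series should be wide enough to bracket the endpoint. Ten twofold steps in duplicate do that in twenty wells. Growth controls must use this client's stock, whereas blanks and your usual reference-drug control can serve the whole plate.

Run only your routine 7H9 assay, with duplicate twofold dilutions from 0.5 to 256 µg/mL. Include three solvent-matched, drug-free wells of the client's stock, and share the plate's sterile blanks and reference-drug control. Read at day seven using your usual cutoff, and report the figure as the MIC in that medium. I am fairly confident this will serve their dose ranging.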